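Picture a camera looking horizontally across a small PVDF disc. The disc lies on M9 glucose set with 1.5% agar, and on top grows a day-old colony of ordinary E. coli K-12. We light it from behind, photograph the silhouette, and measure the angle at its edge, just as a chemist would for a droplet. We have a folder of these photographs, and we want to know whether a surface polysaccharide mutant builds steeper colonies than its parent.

First, knock out *fliC*, the flagellin gene, and remake your mutant in that strain. The ΔfliC parent is now your control.

Why? A silhouette represents a colony only if every side looks alike. You may trust hard agar to stop swimming, but look where the bacteria are. They are up on the membrane, where flagella still let them wander. The mound grows unevenly, and your angle depends on which way the dish was facing. Without flagellin, you get repeatable, symmetric mounds. You can leave the switching adhesin genes *flu* and *fimA* alone, and you should, since losing them might reshape the colony.

Then start from well-spaced single cells, pour equal agar volumes, and photograph at equal ages. At 24 hours, rotate colonies with and without *fliC* before the camera. Once the knockout's silhouettes coincide, compare slopes along the whole flank across independent cultures.

Do run that check, because the evidence is visual and comes from a single setup. And if your question concerns swimming, or flagella as building material, you must keep the gene.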